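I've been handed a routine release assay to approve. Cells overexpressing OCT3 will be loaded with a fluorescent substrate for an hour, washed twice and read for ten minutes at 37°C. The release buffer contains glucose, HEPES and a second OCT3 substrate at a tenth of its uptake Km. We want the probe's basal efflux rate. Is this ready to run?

I'm pausing over two compounds that depend on a single carrier. When capacity is shared, adding one user can make another look feeble. Test strips using the same antibody twice can fade with extra detector, probably because it occupies the capture sites. My second substrate might likewise tie up OCT3, and I'd report a hindered rate as basal.

With OCT1, sumatriptan far below its uptake Km roughly doubles dobutamine retention within two minutes, possibly after building up inside. So neither the low dose nor a clean uptake-inhibition test would reassure me. OCT3 may differ, and I need to check. I'll add plain-buffer wells and compare retention at zero, 30 seconds, and 2, 5 and 10 minutes. The basal rate will come from the plain-buffer curve.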